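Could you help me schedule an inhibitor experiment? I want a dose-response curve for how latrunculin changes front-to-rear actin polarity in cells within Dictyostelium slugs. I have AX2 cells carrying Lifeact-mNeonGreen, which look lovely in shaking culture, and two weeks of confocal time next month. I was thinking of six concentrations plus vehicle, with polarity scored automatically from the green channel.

Rebuild the reporter before dosing anything. With its C-terminus exposed, mNeonGreen can dim severely in slugs, leaving your software scoring noise. Make mNeonGreen-linker-Lifeact instead. Achilles is the choice for tags that must go last or stand alone, though it is untested with Lifeact.

Results elsewhere are mixed, so begin by imaging both orientations and an Achilles fusion without drug, keeping vector, promoter and exposure constant. Compare their slug-to-growth ratios of median intensity above background. Then run your concentrations with a construct that stays bright and localizes properly.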